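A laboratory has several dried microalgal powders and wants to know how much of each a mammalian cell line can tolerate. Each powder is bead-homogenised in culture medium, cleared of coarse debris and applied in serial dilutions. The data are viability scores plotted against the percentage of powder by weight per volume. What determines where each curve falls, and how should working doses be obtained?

Algae are harvested wet, so drying deposits leftover growth medium on them, even in freshwater species. Each dose therefore delivers cell contents plus residue, and whichever harms the culture first sets the threshold. Residue varies between powders, so tolerance may be understated slightly or by orders of magnitude. No common factor corrects this.

After disruption, residue and contents share one solution, which spinning or sterile filtration cannot separate. Before disruption, the contents can be pelleted inside whole cells. It follows that washing must come first.

Gently suspend each powder at 10% w/v in isotonic medium, pellet at the lowest effective speed and repeat, saving both supernatants. Restore the volume, homogenise at 4°C and clear gently. Titrate beside unwashed extract from 1% to 0.0001% for the full exposure, where % w/v = 100 × starting grams ÷ homogenate millilitres ÷ dilution factor. Work at about half the washed limit and confirm viability.

This reasoning assumes that the algae stay intact, so compare protein and pigment in washes and extracts. Salts are only the suspected cause, but testing the washes on cells shows whether something toxic was removed.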